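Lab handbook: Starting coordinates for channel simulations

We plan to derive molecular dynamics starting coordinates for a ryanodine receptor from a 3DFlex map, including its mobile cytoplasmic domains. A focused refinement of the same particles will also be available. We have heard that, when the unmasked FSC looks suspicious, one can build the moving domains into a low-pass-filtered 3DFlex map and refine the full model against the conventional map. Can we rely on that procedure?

Use the two-map procedure when only the 3DFlex reconstruction shows spurious correlation, and treat it as a precaution. Without it, you risk refining against unreliable detail and carrying the result into the simulation. It provides a usable model, but greater accuracy than direct refinement against 3DFlex is not assured. The procedure also comes from work on a translation initiation complex, and might transfer imperfectly to a channel or another software release.

1. **Plot four half-map FSCs to Nyquist.** Include unmasked and tightly masked curves for both reconstructions. This is the most important step, because a 3DFlex map can look clean under a tight mask while showing spurious high-resolution correlation without it.
2. **Locate any plateau or rise peculiar to the unmasked 3DFlex curve.** Overfitting of background noise is the suspected source. Record the onset, since the filter must stay well away from it.
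3. **Compare the cytoplasmic density in both maps.** An affected map can still resolve mobile domains much better, and discarding it would sacrifice that information. If both unmasked curves are clean, use the better density and skip steps 4 to 6.
4. **Low-pass filter the affected 3DFlex map.** Choose a cutoff slightly coarser than the mobile domains' local resolution, such as 7 Å for domains at about 6 Å with an onset near 4 Å. This retains their shape while removing the suspect frequencies.
5. **Build only the mobile domains into the filtered map.** Start from known or predicted structures, because density this coarse cannot define side chains.
6. **Build the pore and other stable regions into the focused map, and refine the full model against it.** This keeps the questionable detail out of the refinement target.
7. **Repeat the check for each channel state.** States of one complex can differ in whether they need the procedure.

Start the simulations from the model refined against the focused map for any state in which only 3DFlex shows the pattern, and from the model refined against the better density for any state with clean curves.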